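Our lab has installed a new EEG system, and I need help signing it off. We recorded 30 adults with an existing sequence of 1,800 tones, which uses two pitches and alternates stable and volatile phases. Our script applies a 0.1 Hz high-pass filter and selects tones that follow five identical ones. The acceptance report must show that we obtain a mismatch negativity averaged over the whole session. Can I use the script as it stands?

Data like yours arise when repeated tones build an expectation and a change of pitch violates it. Waiting for five repetitions ensures a strong expectation, at the price of keeping only around 50–60 trials per tone type in each phase.

That price matters when the aim is to compare phases in gently filtered recordings. The phase difference is smaller than the mismatch itself and has roughly double the measurement error, so one would then require only two repetitions to retain more trials. Your report asks for the whole-session response. Pooling gives you about 100–120 trials per tone type for a much larger effect, so the script is suitable.

Reject artefacts as usual and record how many trials remain. Average each person's deviants and standards across the session, then subtract the standard waveform from the deviant waveform. Measure mean amplitude at frontocentral electrodes in a window chosen beforehand, such as 150–220 ms, and test it against zero across participants. Put the difference waveform, scalp map and confidence interval in the report.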